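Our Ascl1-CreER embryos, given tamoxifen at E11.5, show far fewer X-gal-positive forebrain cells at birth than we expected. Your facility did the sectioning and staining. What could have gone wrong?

My best bet is low recombination, although weak staining on our side could look the same. These are the causes I would consider, likeliest first.

1. Tamoxifen exposure may have been too low. Make it fresh at 20 mg/ml in corn oil, dissolve it fully at 37°C in the dark, and try 2 to 3 mg by gavage. Progesterone at half the tamoxifen dose can help maintain pregnancy, and collecting at E18.5 avoids delivery problems.

2. The expectation may be too high. Ascl1 is expressed transiently in progenitors that soon stop dividing, so one pulse labels a small cohort compared with a constitutive Cre. A second dose at E12.5 adds cells but broadens the window.

3. Fixation or staining may have reduced the signal. Beta-galactosidase loses activity with long paraformaldehyde fixation or paraffin processing. Fix dissected newborn brains for about an hour in cold 2% paraformaldehyde, cut frozen sections, and stain overnight at 37°C in fresh 1 mg/ml X-gal at about pH 7.4.

4. The reporter may be insensitive. Some lacZ reporters respond poorly to brief CreER activity, and Ai14 usually gives considerably more cells. If yours is ROSA26R, it may also miss some neurons in certain lineages, though this is uncertain and it labels most forebrain neurons with suitable drivers.

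The quickest test is for us to stain spare sections alongside known lacZ-positive tissue, and immunostain their neighbors for beta-galactosidase. A weak control implicates our staining. A good control with many more cells by antibody than by X-gal points to enzyme damage in your samples. A few strongly labeled cells by both methods usually means low recombination, and if better dosing doesn't solve that, I would switch to Ai14. Before concluding that a blank region receives no neurons, cross-check at the same dose and age with a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which won't show progenitors.

Please send us the fixation time, reporter strain and dosing details so we can check them alongside our processing records. Meanwhile, look at the striatum, other ventral regions and hypothalamus on your existing slides, since the cortex alone can understate labeling from this pulse.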